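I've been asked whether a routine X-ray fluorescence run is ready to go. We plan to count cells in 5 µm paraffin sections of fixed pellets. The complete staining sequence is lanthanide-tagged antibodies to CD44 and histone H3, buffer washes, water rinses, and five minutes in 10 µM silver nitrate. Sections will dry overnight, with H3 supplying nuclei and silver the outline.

A counterstain going on top of other labels makes me pause, since reagents can precipitate together however distinct their signals are. The case I remember is silver nitrate after an iridium DNA intercalator. Flakes holding both metals turn up in the nuclear channel and could inflate a count like ours. With iridium, I would drop the silver and build an outline from antibodies.

But those flakes need iridium, and our sequence contains none. The nuclei come from a lanthanide-tagged antibody, and that incompatibility doesn't rule out silver by itself. I'll approve the plan unchanged, keeping the five-minute silver stain and segmenting on H3 and silver.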